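Dear student,

After an hour in high potassium chloride, a dissected fly brain has switched on mostly stress genes. An hour is ample when neurons are fired by light, but with potassium, for unknown reasons, the activity genes need about ninety minutes. Harvest on the customary schedule and you largely miss them.

Plant pathologists have similar trouble. Certain Arabidopsis mutants develop dead patches days after mildew infection, and later still when spores are sparse. A light inoculation scored early shows no resistance, probably because the defence has yet to act. In both cases, timing that suits a prompt response makes a tardy one seem absent. Now to your proposal.

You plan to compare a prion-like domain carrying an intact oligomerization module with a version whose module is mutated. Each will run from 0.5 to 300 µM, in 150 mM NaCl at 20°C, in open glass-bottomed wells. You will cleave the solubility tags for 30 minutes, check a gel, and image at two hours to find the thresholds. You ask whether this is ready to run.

You are giving an impaired sample only as long as a vigorous one needs. Like the potassium-treated brain or the lightly infected leaf, your mutant could be judged before it responds. If so, you would overstate the mutation's effect, or decide that it abolishes condensation.

An extra half hour helps the fly experiment, but you need far more. Weak constructs of this kind can remain clear for 10–12 hours after complete cleavage, probably because they nucleate slowly, so clear wells at two hours set no limit on the threshold. Replace the open wells with chambers, and seal them straight after adding protease so that evaporation cannot concentrate the protein. Keep them at 20°C and compare both constructs at the same time, at least 12 hours on. Look again at 24 hours, and keep waiting if droplets have appeared at lower concentrations.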